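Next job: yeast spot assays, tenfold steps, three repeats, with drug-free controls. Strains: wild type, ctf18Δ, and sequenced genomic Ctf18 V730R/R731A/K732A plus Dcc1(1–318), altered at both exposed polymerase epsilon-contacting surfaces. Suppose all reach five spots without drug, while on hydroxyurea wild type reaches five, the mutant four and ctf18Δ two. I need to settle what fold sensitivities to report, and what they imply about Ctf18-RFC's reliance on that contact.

Each lost spot represents about one tenfold dilution, and equal growth without drug means you can compare the hydroxyurea endpoints directly. The mutant loses one step and the deletion loses three. These are coarse estimates, particularly as wild type grows to the end of the series, and small colonies can reflect slow growth as well as death.

I did consider whether the mutations might destabilise the clamp loader itself. Substantial loss of the complex should push the mutant towards ctf18Δ, yet it does about a hundredfold better. The changes also target exposed surfaces, away from the RFC core, so gross disruption is unlikely. A modest side effect could contribute to the one-step defect, but that would make the contact less important still and leave the main comparison intact.

The opposite possibility is that some polymerase binding survives. Altering both contacting surfaces should weaken it severely, so I wouldn't assume that residual binding explains the whole hundredfold gap. Still, spots don't measure binding, so describe the interface as disrupted without claiming that association is abolished in cells.

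Report the mutant as roughly 10-fold and ctf18Δ as roughly 1,000-fold more sensitive than wild type at that hydroxyurea dose, each to the nearest dilution step. The likeliest reading is that the polymerase epsilon contact contributes to hydroxyurea resistance, but Ctf18-RFC retains much of its protective function when that contact is disrupted. Don't convert these ratios into a percentage of activity, because growth needn't scale linearly with function.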